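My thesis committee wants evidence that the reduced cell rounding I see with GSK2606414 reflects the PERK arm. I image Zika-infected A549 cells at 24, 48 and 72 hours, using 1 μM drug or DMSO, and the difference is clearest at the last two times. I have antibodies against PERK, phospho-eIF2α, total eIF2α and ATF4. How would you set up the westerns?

You need two more antibodies, against phosphorylated and total IRE1α. In your system, the drug is likely to spare that sensor at 24 hours and partly reduce its phosphorylation at 48 and 72, just when your cells look different. Your current panel would make it appear selective regardless. Support for this timing is modest, so confirm it yourself.

At each imaging time, lyse mock and infected wells with drug or DMSO, and include thapsigargin controls treated both ways. Probe both sensors and a loading control throughout. PERK is inhibited when its upper band vanishes, even if some phospho-eIF2α persists. Blank late ATF4 or spliced XBP1 results settle nothing, as these signals disappear before sensor phosphorylation does.

Express IRE1α as R = phospho/total, and take 100 × (1 − R in drug / R in DMSO) as percent inhibition. Use at least three independent infections, test paired log ratios, and watch for falling totals.

If the late decrease appears, titrate, but expect both effects to track together. In that case, tell your committee that both sensors were affected, and check rounding with an unrelated PERK inhibitor or PERK depletion.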